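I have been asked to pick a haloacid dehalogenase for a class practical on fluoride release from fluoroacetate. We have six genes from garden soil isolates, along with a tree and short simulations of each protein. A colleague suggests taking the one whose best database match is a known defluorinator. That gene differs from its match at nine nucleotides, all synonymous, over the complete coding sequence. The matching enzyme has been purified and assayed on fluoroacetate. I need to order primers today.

Can I trust the match? Borrowing a relative's label goes wrong in this family when the proteins differ, because residues outside the active site, including the C-terminal tail, help decide defluorination. Neither a shared branch nor a tight simulated pocket settles that, and I would want a full-length classifier trained on assayed enzymes. Here, though, every substitution is synonymous. This is the same protein as the known defluorinator, tail included, so the label carries over. I will order primers for that gene and do the usual trial run before class.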